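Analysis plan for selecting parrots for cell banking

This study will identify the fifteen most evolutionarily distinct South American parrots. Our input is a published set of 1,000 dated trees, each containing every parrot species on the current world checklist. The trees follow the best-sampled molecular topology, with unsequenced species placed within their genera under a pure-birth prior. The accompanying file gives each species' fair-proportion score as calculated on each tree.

We will use the supplied scores without adjustment. Rebuilding would be warranted if the file mixed values calculated from branches with values assigned to absent species, for example by averaging over a genus or sharing out relatives' scores. Those shortcuts tend to err upward and downward respectively, and can move species across a cutoff. In our input, every parrot occupies a position on every tree, so all scores come from the same calculation. Uncertainty about placement is already expressed in the spread across trees.

We will take each species' median score, rank all parrots, filter to South America and select the first fifteen. For each candidate, we will report the central 95% interval and the proportion of trees in which it makes the regional list. Sequenced and unsequenced species will appear in one ranking.

Published findings on the agreement between distinctiveness estimates are mixed, so readers should check those proportions before treating a borderline place as settled. We will also state the checklist version, because splitting species lowers their scores.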